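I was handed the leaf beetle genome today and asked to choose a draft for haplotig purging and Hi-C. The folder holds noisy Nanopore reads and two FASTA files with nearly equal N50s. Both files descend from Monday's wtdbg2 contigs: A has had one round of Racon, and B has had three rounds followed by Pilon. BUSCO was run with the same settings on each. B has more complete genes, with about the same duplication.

Could A hold anything worth rescuing? That would be a live question if these were separate assemblies seeded with ordinary and homopolymer-compressed k-mers. Such runs can capture different genes and joins, and I would compare BUSCO identifiers with a view to merging. But A and B are the same Monday contigs, built from one set of overlaps. Polishing corrected their bases without joining them differently, so A offers no alternative route across a gap. B's higher score is what I expect from fewer consensus errors. I am sending B on to purging.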